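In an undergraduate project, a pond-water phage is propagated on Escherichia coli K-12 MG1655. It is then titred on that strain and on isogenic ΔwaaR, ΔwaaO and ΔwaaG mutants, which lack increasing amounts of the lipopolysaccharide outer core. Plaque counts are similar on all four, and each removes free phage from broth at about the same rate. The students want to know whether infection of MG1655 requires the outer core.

The usual reading holds: the outer core is dispensable in this host.

Core truncations can mislead when the parent carries O-antigen. Shortening the core then strips away that coat as well, and newly exposed proteins may let the phage bypass a sugar it normally needs. Such hosts call for a side-branch deletion that preserves O-antigen. MG1655, however, is a K-12 strain and already makes no O-antigen. Its mutants have no such coat to lose, and the parent is itself the proper rough reference with a complete core.

The analysis therefore proceeds in the ordinary way.

1. Confirm each deletion by PCR, and check on a silver-stained gel that the mutant lipopolysaccharide runs faster than the parent's.
2. Using replicate platings of one phage stock, calculate each titre as plaques divided by the product of plated volume and dilution.
3. Divide each mutant's titre by the titre on MG1655. An efficiency of plating near one means that the missing sugars are unnecessary for plaque formation.
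4. Express adsorption as 1 − (supernatant titre / cell-free control titre). For repeat assays, begin with 0.01 phage per cell for 20 minutes, and adjust the interval from a time course on the parent.
5. Read the two measurements together. Normal plating with poor adsorption would suggest that the sugars assist attachment. Here both resemble the parent, so there is no sign of even that contribution.
6. Look for the receptor by deleting candidate outer membrane proteins in MG1655, repeating both assays and complementing any deletion that gives resistance.

The students can report that infection of MG1655 does not require the outer core, with no additional rough control or branch mutant. Their conclusion does not cover the inner core, which these mutants retain, or other E. coli strains that carry O-antigen.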